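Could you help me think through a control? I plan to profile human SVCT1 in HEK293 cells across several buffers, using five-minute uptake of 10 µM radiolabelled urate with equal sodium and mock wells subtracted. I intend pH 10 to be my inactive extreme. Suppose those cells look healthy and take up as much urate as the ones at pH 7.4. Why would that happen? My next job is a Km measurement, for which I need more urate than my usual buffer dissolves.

Human SVCT1 does keep about the same tracer uptake at pH 10 in this assay, and nobody knows why. It might be indifferent to alkali, or weaker binding might be offset by faster turnover. Matching rates tell you only that Vmax/Km is similar.

You can still use the effect, because alkaline buffer dissolves millimolar urate. Once you have confirmed that the pH holds and the cells are intact, run five-minute uptakes at pH 10 with up to 1.5 mM urate. Present the fitted constants as pH 10 values, since the neutral Km could differ.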